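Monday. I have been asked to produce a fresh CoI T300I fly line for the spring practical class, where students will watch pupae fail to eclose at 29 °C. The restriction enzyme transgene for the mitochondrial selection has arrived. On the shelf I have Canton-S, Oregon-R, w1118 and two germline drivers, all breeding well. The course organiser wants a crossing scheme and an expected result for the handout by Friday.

I cannot write down an expected result until I know whose mitochondria these flies will inherit. The lethality needs leucine at CoIII 109, which causes no defect by itself. With the commoner proline, present in the w1118 already examined, my students would watch healthy mutants emerge.

I will sequence the mtDNA coding regions of all five cultures against the original mutant's haplotype. The closest homoplasmic leucine match will provide the mothers throughout, with transgenes entering through fathers. If none qualifies, I will request the original lineage. The handout waits until I have verified both sites and tried a warm vial.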